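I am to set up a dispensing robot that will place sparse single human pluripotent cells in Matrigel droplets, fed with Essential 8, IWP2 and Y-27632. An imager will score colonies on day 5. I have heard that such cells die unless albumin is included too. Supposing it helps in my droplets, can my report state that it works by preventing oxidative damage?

Each scored colony needs a surviving founder, so my counts will reflect survival without revealing its cause. Albumin might limit oxidative damage, carry lipids or bring along other bound factors, but the reason is unknown.

The rescue, to about CloneR's level, is known for formative-like cells in dishes, and results differ between labs. I'll therefore dispense with 1% human serum albumin plus 10 µM Y-27632, and compare day-5 counts against triplicate wells lacking albumin. My report will state whatever difference I measure and mention oxidative protection only as a possibility.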